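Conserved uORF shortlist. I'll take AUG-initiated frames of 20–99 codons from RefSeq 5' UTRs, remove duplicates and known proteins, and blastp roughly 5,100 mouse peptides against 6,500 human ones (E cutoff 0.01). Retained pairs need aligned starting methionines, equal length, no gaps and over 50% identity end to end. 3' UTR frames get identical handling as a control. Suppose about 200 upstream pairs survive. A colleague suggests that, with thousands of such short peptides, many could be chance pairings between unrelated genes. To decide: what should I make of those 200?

Follow one mouse peptide through your search. It meets 6,500 human candidates, and an E cutoff of 0.01 allows it about 0.01 chance hits, with database size already accounted for. Across 5,100 queries, that gives roughly 50 chance hits, so your colleague's concern is reasonable at this stage.

But the peptide's accidental partner usually shares only a short internal patch. To stay paired, they must have exactly the same length, which perhaps one in twenty will, then align from their starting methionines without gaps and match at over half their positions. Unrelated sequences typically match at under a tenth. Those filters should cut 50 to a few at most, whereas explaining even a quarter of your list would require every chance hit to survive. A repetitive or paralogous peptide could slip through more easily, but checking gene identities will expose such mismatches.

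Now put that sequence back in its transcript. It may have stayed intact because ribosomes translate it, because it overlaps an RNA element, or simply because mouse and human have not diverged enough to erase it. Your 3' UTR frames give a rough measure of that background, provided you compare survival rates at similar lengths. This bears on function, but the pairs share ancestry in each case.

I would treat the 200 as a sound shortlist of conserved uORFs, overwhelmingly homologous, with chance contributing very little. Confirm that the partners lie upstream of orthologous genes, which I expect nearly all will, then prioritise by synonymous versus nonsynonymous changes and ribosome profiling before claiming functional peptides.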